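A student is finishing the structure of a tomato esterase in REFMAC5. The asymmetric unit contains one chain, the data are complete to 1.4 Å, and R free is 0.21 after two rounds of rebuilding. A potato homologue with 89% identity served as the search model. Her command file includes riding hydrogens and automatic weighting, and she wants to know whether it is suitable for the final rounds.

When would that file need changing? With data worse than 3 Å, riding hydrogens tend to raise R free in REFMAC5 by about half a point. One then omits them and runs homologue restraints followed by jelly-body restraints.

Does that apply to this esterase? It does not, because her data reach 1.4 Å. They define the structure well, and riding hydrogens normally benefit both geometry and fit.

How should she finish? She should keep the hydrogens and automatic weighting, continue ordinary restrained refinement without restraints from the potato protein, and validate as usual.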